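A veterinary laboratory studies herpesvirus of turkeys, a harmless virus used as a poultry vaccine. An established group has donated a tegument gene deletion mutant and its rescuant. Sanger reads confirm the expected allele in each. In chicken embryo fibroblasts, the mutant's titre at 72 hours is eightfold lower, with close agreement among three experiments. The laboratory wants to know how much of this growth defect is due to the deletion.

A titre reflects the entire genome of the virus in the tube, including changes that nobody intended. Plaque purification fixes such changes, passage adds them, and a mislabelled vial can substitute another lineage altogether.

Assume for simplicity that effects add on a logarithmic scale. The observed difference in log titre, mutant minus rescuant, is then

D = T + (S + M) − (S + R) + e = T + M − R + e.

Here T is the deletion's effect, S is the effect of shared variants, M and R are the effects of variants private to the mutant and rescuant, and e is measurement error.

Shared effects cancel, and replication shrinks e. However, M − R survives any number of repeats and can create, enlarge or conceal a defect. Reading the target locus says nothing about it. Even donated pairs with correct alleles can differ by a dozen or more protein-altering mutations, although how commonly is unknown. Equating D with T requires evidence about private variants, which leads to this procedure.

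1. Because they can lie anywhere, sequence the complete genomes of the assayed stocks, plus the parent if available, with minimal extra passage.
2. Because comparison requires common coordinates, align everything to one reference. Identify substitutions, indels, large deletions and foreign segments, verify the edit's endpoints, and note unresolved repeats.
3. Because stocks can be mixtures, calculate each variant's frequency as supporting reads over total reads there. Flag intermediate values and annotate coding effects.
4. Compare the lists. Direct descent predicts essentially identical near-fixed variants outside the repair.
5. If no private variants remain, D estimates T, which includes any effects on neighbouring or overlapping genes. A sequenced, matching parent serves equally well as the control.
6. If some remain, M − R is unknown, though possibly zero. Rebuild from one clone and resequence, or check that independent mutants grow poorly while several intact strains grow normally.

Pending that work, the laboratory can report an eightfold difference between stocks verified only at the target, with other mutations not excluded.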